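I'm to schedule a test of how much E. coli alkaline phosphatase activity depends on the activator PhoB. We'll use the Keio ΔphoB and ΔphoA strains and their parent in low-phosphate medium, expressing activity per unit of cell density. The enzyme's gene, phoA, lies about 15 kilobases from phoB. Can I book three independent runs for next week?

The obvious worry is that the strains will reach different densities, but our normalisation allows for that.

What makes me pause is measuring dependence with a ready-made deletion. If it takes out a second thing that the readout needs, I'll blame the whole drop on the first. The Keio ΔyqhC strain does this: it also lacks the start of its target, yqhD, so its low activity says nothing about regulation. With such a pair I'd map the deletion from its primers and rebuild it.

But that requires the target or its promoter to be within reach of the cut. Here, 15 kilobases and several genes separate them, so a slightly misplaced endpoint can't touch phoA.

The library strains will do, then. I'll streak them on Monday and assay fresh cultures on Wednesday, Thursday and Friday, using ΔphoA as the background.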